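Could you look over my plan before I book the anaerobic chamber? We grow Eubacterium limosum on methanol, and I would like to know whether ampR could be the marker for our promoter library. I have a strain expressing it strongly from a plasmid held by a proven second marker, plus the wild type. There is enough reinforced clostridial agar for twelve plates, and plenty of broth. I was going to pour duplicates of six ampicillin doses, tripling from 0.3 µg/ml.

Give most of those plates to carbenicillin. In E. limosum, ampR can look useless on ampicillin agar and still select on this related drug, at around 15–25 µg/ml. Tripling doses can pass straight over so narrow a range.

Pour seven carbenicillin plates at 5, 10, 15, 20, 25, 30 and 35 µg/ml, four ampicillin plates at 0.5, 1, 5 and 10, and one without drug. Split each between your strains, since that range is only approximate. Titrate both drugs in broth too, where ampicillin protection may appear. Withhold any rejection until you have read them all.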